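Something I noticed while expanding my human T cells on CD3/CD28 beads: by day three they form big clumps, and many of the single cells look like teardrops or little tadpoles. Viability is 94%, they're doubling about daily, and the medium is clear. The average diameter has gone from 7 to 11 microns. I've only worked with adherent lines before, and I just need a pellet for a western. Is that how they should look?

Yes, that's exactly how healthy activated T cells look. The clumps are cells gathering around the beads and sticking to each other, and the tadpoles are polarized, crawling cells with a tail called a uropod. Growing from 7 to 11 microns is normal blast formation.

If you're keeping them going, pipette gently before counting and hold them at 0.5 to 1 million per mL by adding fresh medium with IL-2, typically 30 to 100 IU/mL.

For the pellet, pipette well to break up the clumps, put the tube on a magnet for a minute or two, and transfer the cell suspension to a new tube. Remove the beads before lysis, because their antibodies can give bands near 50 and 25 kDa with an anti-mouse secondary. Spin at 300 to 400 g for five minutes, wash twice in cold PBS, and either freeze the drained pellet at minus 80°C or lyse it straight away.

T cells yield less protein than most adherent lines, so collect about five million and use 50 to 100 µL of RIPA with protease inhibitors, plus phosphatase inhibitors for phosphoproteins. That should give you several lanes.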